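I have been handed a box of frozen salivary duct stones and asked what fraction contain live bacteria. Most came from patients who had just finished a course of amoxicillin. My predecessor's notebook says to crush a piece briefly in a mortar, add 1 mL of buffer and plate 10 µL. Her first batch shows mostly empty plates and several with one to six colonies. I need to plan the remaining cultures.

Colonies appear only when cells escape the mineral and land in the 1% that gets plated. Her counts barely clear that threshold, so coarse crushing could be hiding positives. I will bead beat weighed pieces once, using reinforced tubes, metal beads and 1 mL of buffer, for 15 seconds at about 8,000 rpm. In kidney stones, this seems to help more through release than it harms through killing. I cannot assume that holds for salivary stones, so I will also grind mass-matched pieces, run blanks and count which stones grow by only one method.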